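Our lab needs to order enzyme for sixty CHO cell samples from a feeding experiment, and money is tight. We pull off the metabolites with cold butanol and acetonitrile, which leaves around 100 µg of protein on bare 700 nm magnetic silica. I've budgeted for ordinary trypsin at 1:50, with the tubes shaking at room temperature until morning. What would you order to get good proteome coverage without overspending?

Order heat-stable rapid trypsin and its buffer, and economize on the dose. Your budgeted procedure is likely to identify only about three quarters to four fifths as many proteins from this aggregated material.

Give each tube 100 µL of the rapid buffer, including 5 mM TCEP and 20 mM chloroacetamide, followed by 4 µg of enzyme (1:25). Shake for 60 minutes at 60 °C and 1,000 rpm. Separate the digest from the beads, stop it with 50 µL of 2.5% trifluoroacetic acid, and desalt.

Sixty samples will need 240 µg. Working at 1:10 for 40 minutes would take 600 µg for only a few percent more proteins, and stretching the incubation to 90 minutes is unlikely to help.

This advice rests on limited evidence, so buy a little extra and try both enzymes in quadruplicate on equal protein amounts. Let identifications, coverage and repeatability decide. Overnight samples may score best on missed cleavages even while finding the fewest proteins, since that score ignores unrecovered material.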